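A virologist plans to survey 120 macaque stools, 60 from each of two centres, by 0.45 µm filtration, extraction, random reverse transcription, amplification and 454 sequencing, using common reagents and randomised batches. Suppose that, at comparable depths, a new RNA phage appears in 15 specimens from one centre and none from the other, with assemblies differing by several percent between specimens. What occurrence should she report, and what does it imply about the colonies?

With a new phage from amplified libraries, I would first consider reagent or laboratory contamination. However, common reagents and randomised batches should spread a contaminant across both centres, and the chance of all 15 positives landing in either one is well below one in ten thousand. A single contaminating source should also give nearly identical sequences. Differences of several percent exceed the expected consensus error from amplification and 454 sequencing, so the pattern fits a varied population present in the stools.

The other concern is missed detection. Comparable depths make the comparison fair, but low-abundance phage could escape notice at either centre, so these are detection rates and may understate carriage.

She should report detection in 15 of 60 specimens at one centre (25%, with a 95% interval of roughly 15 to 38%) and 0 of 60 at the other (roughly 0 to 6%). The colonies really do appear to differ, with several variants circulating in the first, presumably in a gut bacterial host, while the phage is absent, uncommon or below detection in the second. This doesn't imply infection of macaque cells or disease, and it doesn't identify whether diet, housing or animal origin produced the difference.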